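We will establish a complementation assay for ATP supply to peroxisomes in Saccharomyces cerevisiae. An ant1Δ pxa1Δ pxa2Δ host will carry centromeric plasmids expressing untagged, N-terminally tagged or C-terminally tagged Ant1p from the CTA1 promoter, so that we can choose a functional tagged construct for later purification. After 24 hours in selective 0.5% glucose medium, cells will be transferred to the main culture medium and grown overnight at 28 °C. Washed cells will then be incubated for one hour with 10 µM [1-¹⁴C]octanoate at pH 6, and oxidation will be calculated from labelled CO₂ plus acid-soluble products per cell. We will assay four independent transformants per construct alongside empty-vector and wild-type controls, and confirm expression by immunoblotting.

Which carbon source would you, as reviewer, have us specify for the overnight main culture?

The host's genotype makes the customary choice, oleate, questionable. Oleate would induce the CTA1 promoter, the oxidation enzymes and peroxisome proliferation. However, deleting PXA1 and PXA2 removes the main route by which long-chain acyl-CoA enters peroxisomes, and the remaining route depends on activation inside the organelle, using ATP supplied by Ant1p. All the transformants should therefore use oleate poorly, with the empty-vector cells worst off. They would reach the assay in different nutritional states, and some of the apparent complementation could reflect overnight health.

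But do these cells need to live on the oleate? The glucose preculture supplies the biomass, and the overnight step is mainly for induction, which does not require oleate to be degraded. The customary medium also contains yeast extract and peptone, so I expect any difference in health to be small beside the effect of restoring ATP supply.

Oleate would be a real problem if it interfered with the transport being tested. That could happen with a protein that carried acyl-CoA as well as ATP, since oleoyl-CoA might compete for it. All your constructs, however, are Ant1p, an adenine nucleotide carrier that does not transport acyl-CoA. Octanoate also enters without Pxa1p or Pxa2p, so their absence does not block the readout. Fully induced oxidation enzymes should help make ATP supply the limiting step, which is what you want when comparing tags.

I would specify oleate, in the usual buffered induction medium with Tween 80, yeast extract and peptone, and compare each fusion with untagged Ant1p and empty vector as planned.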